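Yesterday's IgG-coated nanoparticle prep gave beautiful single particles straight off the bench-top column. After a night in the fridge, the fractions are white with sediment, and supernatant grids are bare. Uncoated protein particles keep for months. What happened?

Keep the sediment, which probably holds your particles. Some multivalent particles coated with bivalent binders precipitate in the cold and redissolve intact when warmed. Yours may not, so resuspend a little and bring it to room temperature. If it clears, warm the rest, check a grid for single coated particles, and keep spins, columns and fractions at room temperature.

Otherwise, add salt to 300 mM in another aliquot, since antibodies can precipitate in low salt, and store that way if it clears. If neither helps, the IgG has probably bridged neighbouring particles, and I'd remake the prep. Antibodies can span two particles, especially when binding sites remain empty and the column has removed the excess IgG.

Add particles to a severalfold excess of IgG over binding sites, keep the fractions dilute, and make grids straight off the column. For storage, keep the components separate and assemble on the day. If clumping persists, use Fab where the attachment chemistry allows.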